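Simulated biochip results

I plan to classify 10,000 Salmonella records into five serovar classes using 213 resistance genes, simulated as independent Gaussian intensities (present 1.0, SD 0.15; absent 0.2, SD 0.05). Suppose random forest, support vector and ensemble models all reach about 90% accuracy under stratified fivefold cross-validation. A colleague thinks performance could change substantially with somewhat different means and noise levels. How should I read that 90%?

Each simulated intensity is a noisy copy of a present-or-absent gene call. The means and standard deviations matter mainly through how much the two distributions overlap, because overlap is what destroys information about the genes.

Here they barely overlap. A threshold of 0.4 lies four standard deviations above the absent mean and four below the present mean, giving roughly three wrong calls per 100,000. Across 213 genes, fewer than 1% of records would contain even one wrong call. The classifiers are effectively receiving the original binary profiles.

For your colleague's concern to matter, new settings would have to blur those profiles appreciably. Lowering the present mean to 0.8 would still leave three standard deviations on each side of a suitable threshold, with roughly 0.1% of calls wrong. Increasing both standard deviations by half would give roughly 0.4%. Such rates should cost little accuracy, particularly as resistance genes often travel together and carry redundant information. A substantial fall would need much poorer separation, such as noise several times larger, and cleaner signals have almost nothing left to recover.

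Read the 90% as how well these resistance gene profiles distinguish the five classes in your dataset when gene detection is nearly perfect. The remaining errors most likely reflect profiles shared between serovars, which fits the different models reaching the same level. Moderate changes to the means and noise should leave accuracy close to 90%.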